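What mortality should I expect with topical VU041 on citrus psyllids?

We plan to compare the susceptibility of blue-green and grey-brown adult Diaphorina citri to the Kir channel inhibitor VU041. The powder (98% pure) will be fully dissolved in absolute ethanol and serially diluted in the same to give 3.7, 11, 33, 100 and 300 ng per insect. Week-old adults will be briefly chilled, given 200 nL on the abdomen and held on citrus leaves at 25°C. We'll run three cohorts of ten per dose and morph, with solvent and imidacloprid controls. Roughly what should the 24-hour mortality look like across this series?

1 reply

Start with the dose relative to the animal. An adult psyllid weighs roughly half a milligram, so your series spans about 7 to 600 ng per milligram. That would be ample for a potent nerve poison such as imidacloprid. VU041, though, is a research inhibitor with roughly micromolar activity, and blocking Kir channels mainly disturbs excretion, salivation and ion balance. Those effects can take longer than a day to kill an insect resting on a leaf.

Delivery is the next limit. Your top solution is 1.5 mg/mL, and since it will be fully dissolved, the nominal dose should leave the dispenser. But ethanol evaporates quickly and is a poor solvent for cuticular wax, so a lipophilic solid may largely remain as a surface deposit. A 200 nL drop is also large for a psyllid abdomen, and some may wick onto the wings. Both effects lower the internal dose. Imidacloprid can kill even when only a small fraction enters, so its success would not show that enough VU041 got through.

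Could the ethanol and chilling kill enough insects to shape the curve? They may cause some deaths, but every dose gets the same treatment and your solvent control measures it. The morphs also differ in more than colour, with blue-green adults tending to be heavier and so receiving less per milligram. That difference is small beside threefold dose steps, and should not move the overall forecast much.

I would expect a mostly flat response, with about 5 to 15 percent mortality in the solvent controls and at 3.7, 11 and 33 ng, perhaps 10 to 20 percent at 100 ng, and 15 to 35 percent at 300 ng. These are rough estimates, but I am moderately confident that the series will not bracket an LD50, leaving thirty insects per group unable to separate the morphs. Before committing all the cohorts, try one at 300 ng beside its solvent control to see whether there is enough killing to compare.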